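Can a comparison be perfectly repeatable and still pick the wrong winner? New RNA-making enzymes are often screened in the mildly alkaline buffer developed for the standard enzyme, T7. Some work best in mild acid, so they look feeble however many times the screen is repeated.

Likewise, energy sources for protein synthesis are often compared in desalted yeast extract. Creatine phosphate beats a sugar phosphate there, yet can lose in crude extract, probably because desalting removes molecules needed to use the sugar. In both cases, the common condition suits one contestant.

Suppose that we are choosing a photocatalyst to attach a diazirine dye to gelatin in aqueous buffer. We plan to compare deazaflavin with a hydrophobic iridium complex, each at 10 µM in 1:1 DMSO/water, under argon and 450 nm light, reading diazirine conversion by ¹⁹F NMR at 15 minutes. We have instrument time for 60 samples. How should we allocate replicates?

Here too, unlike candidates share a condition that accommodates one of them, and replication cannot average away the other's handicap. The solvent corresponds to the alkaline buffer or desalted extract: it dissolves the iridium complex, but bears little resemblance to the gelatin solution. Thirty replicates each could persuade us to reject a good aqueous catalyst.

The particular trouble is chemical. Illuminated deazaflavin converts DMSO to dimethyl sulfone, which hastens its own decomposition, so this solvent understates its activity. Spend the samples on media and times first.

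1. Prepare aqueous samples from 980 µL PBS at pH 7.4, 10 µL of 10 mM diazirine and 10 µL of 1 mM catalyst. The two DMSO stocks contribute just 2%.
2. Test both catalysts in this medium and in 1:1 DMSO/water, noting any precipitation.
3. Sparge with argon for 10 minutes. Irradiate triplicates for 1, 2, 5 and 15 minutes, with triplicate dark controls, making 60 samples.
4. Analyse each medium separately, and judge deazaflavin by its PBS results.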